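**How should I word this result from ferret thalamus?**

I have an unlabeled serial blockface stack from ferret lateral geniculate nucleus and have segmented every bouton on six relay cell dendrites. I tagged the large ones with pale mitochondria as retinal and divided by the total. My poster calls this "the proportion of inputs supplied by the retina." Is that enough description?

**Best answer:** Call them "putative retinal boutons, possibly including interneuron dendritic terminals." Those terminals, called F2 boutons, can be equally large and have pale mitochondria, so your proportion may be inflated.

To firm it up, inspect the entire surface of every pale or ambiguous bouton, whatever its size. Any that both makes and receives synapses is F2. Trace the rest: a parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin.

The evidence comes from mice and labs disagree, so count how many ferret boutons change category.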